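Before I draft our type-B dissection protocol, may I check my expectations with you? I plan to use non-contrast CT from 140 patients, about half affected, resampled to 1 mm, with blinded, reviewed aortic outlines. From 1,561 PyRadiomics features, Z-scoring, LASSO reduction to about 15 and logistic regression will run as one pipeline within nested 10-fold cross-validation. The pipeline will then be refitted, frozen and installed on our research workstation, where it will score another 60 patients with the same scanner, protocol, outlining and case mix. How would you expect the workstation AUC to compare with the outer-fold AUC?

With 1,561 features and 140 patients, LASSO will probably select some chance associations, and the chosen features may vary between folds. To inflate the outer-fold AUC, however, those associations would have to carry information from the held-out patients. Here scaling, selection, tuning and fitting all occur within the training folds. Overfitting may weaken the model, but that cost is already included in the outer-fold estimate.

A change in the input data could also lower performance, since radiomic features are sensitive to acquisition and outlining. With the same scanner, protocol, outlining and case mix, and a frozen pipeline retaining its training means and standard deviations, there is no evident source of such a shift. Refitting on 140 patients instead of 126 should, if anything, help slightly.

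The workstation AUC should therefore be about the same as the outer-fold AUC, with no systematic drop expected. With around 30 patients per class and an AUC of 0.8 to 0.9, its standard error would be roughly 0.04 to 0.06, and the cross-validated figure has its own uncertainty. The protocol can reasonably anticipate differences of about 0.05, and occasionally 0.10 or a little more, in either direction.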